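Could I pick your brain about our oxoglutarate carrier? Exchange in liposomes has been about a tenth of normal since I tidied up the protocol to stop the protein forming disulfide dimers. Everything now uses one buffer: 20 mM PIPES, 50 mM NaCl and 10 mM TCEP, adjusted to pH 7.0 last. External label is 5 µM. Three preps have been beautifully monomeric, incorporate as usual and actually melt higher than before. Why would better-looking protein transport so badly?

My best bet is that the TCEP is inhibiting the carrier. It has three carboxylates, and at 10 mM it is in 2,000-fold excess over your label, so even weak binding at the dicarboxylate site could compete. Binding would also explain the higher melting temperature, since inhibitors often stabilise carriers. Neutralised TCEP adds considerable ionic strength too, which may weaken substrate binding.

First, though, check that moving to one buffer didn't drop the internal substrate. Your recipe lists none, and exchange needs it, typically 10 to 20 mM oxoglutarate or malate. If it is missing, restore it before anything else.

Otherwise, reconstitute an existing prep without TCEP, then assay with 0, 0.1, 1 and 10 mM added outside, all at pH 7.0. Include 2 mM DTT alone and an NaCl control matched to the highest ionic strength. Immediate inhibition by TCEP alone points to a direct effect, and relief at higher oxoglutarate supports competition. If NaCl inhibits equally, blame the salt. If DTT does too, reduction itself may matter.

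For routine preps, I would use 1 mM fresh DTT or 0.1 to 0.5 mM TCEP during purification and omit it from the transport buffers. Should exchange stay low, run the old protocol alongside and change one step at a time. Your three preps may well be fine after desalting, so keep them.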